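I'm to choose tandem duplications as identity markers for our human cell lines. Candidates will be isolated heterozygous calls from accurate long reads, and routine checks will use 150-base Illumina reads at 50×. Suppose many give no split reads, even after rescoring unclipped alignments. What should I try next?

I'd be judging a sequence by its failure to emerge from a copied mixture. Recovery varies between sequences, so something present can look absent. In probe-based RNA counting, probes for one gene can yield wildly different counts, possibly because they bind unequally.

My junctions could be the weak probes, and I'd wrongly write them off as identical to the reference. In human Illumina data, about three quarters of unsupported duplications have distinguishable junctions, probably just poorly sequenced.

So I'll assemble each allele accurately with 2 kb flanks and measure two things. First, what fraction of 150-base breakpoint windows align better once the duplication is edited into the reference? Below 0.3 means uninformative. Second, how many real reads cross without errors? Under five, with a fraction of at least 0.5, suggests poor sequencing, and I'll keep those candidates for testing with another assay.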